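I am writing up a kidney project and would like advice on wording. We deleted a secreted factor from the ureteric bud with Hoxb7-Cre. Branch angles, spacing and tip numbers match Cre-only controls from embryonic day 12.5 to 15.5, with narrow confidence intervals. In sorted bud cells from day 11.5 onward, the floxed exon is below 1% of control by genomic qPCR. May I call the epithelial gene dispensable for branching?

Yes, for those stages and traits. An early driver can miss a phenotype that a later one reveals when it leaves working copies behind. Reports on that are mixed, so each pairing of driver and allele needs checking, and your qPCR has done so. At least 98% of bud cells were null before the branches you scored formed, so a second driver would add little. Write that the gene is dispensable in ureteric epithelium for the measured branching traits from day 12.5 to 15.5, and show the deletion data alongside. Compensation remains possible.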